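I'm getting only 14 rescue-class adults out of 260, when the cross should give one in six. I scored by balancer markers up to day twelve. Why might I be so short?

Most likely the rescue is partial, leaving flies delayed or dying. You expected about 43, so 14 isn't chance.

Day twelve can miss slow developers, so count daily until day eighteen at 25°C, removing adults to avoid a second generation. If they don't catch up, look for dead pupae, then count larvae using a Tubby or GFP balancer to find earlier losses. Deaths could reflect too little expression or transgene toxicity. Express it in wild type, and use a weaker line if it's toxic or a stronger one if not.

For the repeat, flip parents every two days, since crowding penalizes weak larvae, and use your allele over a deficiency to bypass second-site mutations. Also check that one in six allows for lethal balancer classes.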